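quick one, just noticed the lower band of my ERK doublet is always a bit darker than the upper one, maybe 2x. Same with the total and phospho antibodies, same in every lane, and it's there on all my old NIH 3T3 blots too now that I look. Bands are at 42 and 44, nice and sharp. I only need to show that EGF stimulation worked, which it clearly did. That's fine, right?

Yes, that's fine. The lower band is ERK2 at 42 kDa and the upper is ERK1 at 44 kDa, and NIH 3T3 cells, like most lines, have more ERK2. Both are activated by the same MEKs, so the phospho signal follows their abundance, just as you're seeing.

To show that EGF worked, present the unstimulated and stimulated lanes with total ERK underneath, keeping both bands in the crop. If you want a number, box the doublet together on an unsaturated exposure, divide phospho by total, and report the fold change over unstimulated. There's no need to repeat anything.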